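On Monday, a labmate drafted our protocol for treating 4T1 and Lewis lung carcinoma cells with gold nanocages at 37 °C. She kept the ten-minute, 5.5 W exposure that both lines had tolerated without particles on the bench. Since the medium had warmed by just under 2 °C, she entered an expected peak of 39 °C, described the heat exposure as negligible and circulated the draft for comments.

The power needs to be determined again, and I would expect substantial laser-only loss at 5.5 W. Raising the starting temperature to 37 °C can lower the tolerated power by a factor of about three to five. Her estimate describes the bulk medium, while cells in the beam could reach the damaging range of 41–45 °C. Neither that explanation nor the factor is firmly established, so she should check on our equipment.

I recommend exposing each line without nanocages to 0, 0.5, 1, 1.5, 2 and 2.5 W, with the heater, plate, volume and duration she will finally use. Starting near a tenth is essential, because even a third of the original power might injure cells.

A day later, she should normalize blank-subtracted metabolic readings to unexposed wells kept equally warm, count cells and stain for death. The protocol should adopt a power below the more sensitive line's first decline, retaining at least 90% viability over three runs. She can then add a separately verified nontoxic nanocage dose, wash, and confirm that killing requires both particles and light.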